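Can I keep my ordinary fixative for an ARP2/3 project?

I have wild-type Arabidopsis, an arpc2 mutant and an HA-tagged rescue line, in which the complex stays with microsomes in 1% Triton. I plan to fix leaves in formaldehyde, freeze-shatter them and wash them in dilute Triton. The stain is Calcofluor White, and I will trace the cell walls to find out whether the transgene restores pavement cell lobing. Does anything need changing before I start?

Sample the same region of the same leaf at the same developmental stage in all three lines, and then fix as you planned. Lobing changes as cells expand, so mismatched leaves could imitate or conceal a rescue.

Fixation does need special care when the thing being stained is ARP2/3 itself. The complex can escape from aldehyde-fixed leaf cells during detergent treatment, even though it withstands 1% Triton in microsomes. The reported remedy is the crosslinker MBS, at 400 µM for 20 minutes beforehand and 200 µM during the hour in aldehydes, after which dilute Triton is acceptable. Merely changing to saponin has not been shown to work.

Your signal, however, comes from Calcofluor bound to wall glucans such as cellulose. Triton does not dissolve the wall, and the outlines will be there whether or not the tagged complex remains. MBS would add nothing.

Collect confocal stacks, trace only unbroken cells with the genotypes concealed, and measure area, circularity and lobe number. Treat each plant as one replicate.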